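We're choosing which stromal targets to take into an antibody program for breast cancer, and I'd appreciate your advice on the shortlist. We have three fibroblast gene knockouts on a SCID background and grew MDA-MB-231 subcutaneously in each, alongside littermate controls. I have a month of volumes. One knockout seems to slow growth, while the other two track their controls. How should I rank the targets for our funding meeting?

Keep all three targets until you have compared each knockout with its controls in both the mammary fat pad and the flank. Your two nulls apply only to subcutaneous growth at that dose and time. Losing a stromal protein such as integrin α11 can reduce fat pad growth with no detectable flank effect, so ranking now could discard a useful target. That evidence is thin, which is why you should check your own genes. Retain the flank too, because strain effects can be visible only there.

Size the groups from a pilot, then randomize age-matched females within genotype to each site. Inject 2.5 million cells from a shared preparation in 100 µL of phosphate-buffered saline, avoiding Matrigel unless needed. Include Rag1-null NOD and C57BL/6 flank groups to check sensitivity.

Follow length × width²/2 for four weeks, comparing around day 21. Analyze log volume by genotype, site, time and their interactions, with mouse as a random effect, and test genotype-by-site directly. Rank on site-specific knockout-to-control ratios and their confidence intervals, favoring the fat pad if your antibodies are meant to act on mammary stroma.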